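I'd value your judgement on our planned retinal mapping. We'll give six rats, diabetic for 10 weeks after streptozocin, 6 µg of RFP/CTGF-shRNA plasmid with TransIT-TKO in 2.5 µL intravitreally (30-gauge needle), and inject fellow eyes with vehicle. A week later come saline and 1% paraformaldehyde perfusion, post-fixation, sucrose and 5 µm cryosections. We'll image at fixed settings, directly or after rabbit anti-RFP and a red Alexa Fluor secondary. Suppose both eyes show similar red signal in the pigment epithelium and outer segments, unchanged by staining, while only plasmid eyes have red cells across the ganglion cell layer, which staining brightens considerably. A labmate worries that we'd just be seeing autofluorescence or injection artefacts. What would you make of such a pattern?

Your labmate's concern is best weighed by following the signal from the needle onwards. Plasmid complexes enter the vitreous, where some are cleared or trapped, and the rest meet the inner retina first. The ganglion cell layer is therefore where you would expect RFP to be made. Light fixation and sectioning could lose or dim some soluble RFP, but that would hide weakly expressing cells rather than create positive ones. Antibody then adds fluorophores wherever RFP remains, including protein that no longer fluoresces.

Autofluorescence joins the same red channel, particularly from pigment epithelium and outer segments. Your outer signal behaves accordingly, being equal in both eyes and unchanged by staining. To explain the inner signal, autofluorescence would have to arise only in plasmid eyes and also brighten with anti-RFP, which is very unlikely.

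Injection damage could bring in fluorescent macrophages or leaked rat IgG that binds the secondary. However, the fellow eyes share the diabetes, puncture and processing. Plasmid-specific inflammation is possible, but it would have to produce both native red fluorescence and antibody binding in cells across the layer. A secondary-only section would check this cheaply, though I would expect no brightening.

I would read your pattern as real reporter expression in the ganglion cell layer at one week, with background autofluorescence in the pigment epithelium and outer segments. Describe the positives as cells of that layer, since it also contains displaced amacrine cells and adjoining glia. The map shows where expression is detectable, while CTGF knockdown needs its own measurement.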